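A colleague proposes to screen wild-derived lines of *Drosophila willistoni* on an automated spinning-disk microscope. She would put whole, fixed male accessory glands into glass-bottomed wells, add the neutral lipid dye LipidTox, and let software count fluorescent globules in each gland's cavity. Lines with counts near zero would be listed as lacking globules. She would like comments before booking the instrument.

A zero count arises whenever globules fail to light up, even if they are there. In *D. willistoni*, they show poorly with LipidTox until the gland is punctured, so this screen would list false absences. She should puncture glands before staining, include identically handled *D. melanogaster* as a positive on every plate, and confirm in transmitted light that the secretion remains. Dark lines need further opened glands stained with a second dye, LysoTracker Deep Red. I recommend booking the run with those changes, and logging zeros as unknown until they pass every check.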